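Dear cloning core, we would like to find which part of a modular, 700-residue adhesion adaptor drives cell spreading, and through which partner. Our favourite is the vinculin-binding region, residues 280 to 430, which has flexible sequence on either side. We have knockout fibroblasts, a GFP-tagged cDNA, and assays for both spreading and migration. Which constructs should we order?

Thanks for the details. Your candidate is a long block in the middle of a continuous chain, so it can't be lifted out without changing the setting of what remains. Such removals sometimes inactivate a nearby element whose sequence is untouched, even in a protein that is well expressed and does other jobs. A lone 280–430 deletion might therefore stop spreading and point you towards vinculin when the active site lies in the flexible sequence alongside.

We suggest ordering two sets from the same cDNA. The first removes about 20 residues at a time through the region and both flanks, skipping nothing. The second shortens the protein progressively from each end. If a fragment without 280–430 supports spreading, that region isn't essential.

For each small deletion that fails, we will then make scrambled replacements of the original length. Please run these in both assays, because a linker may serve as spacing for migration while its sequence matters for spreading. Rescue marks a probable spacer for that activity only. Choose partners to test after that, once the required segment lies inside your smallest working fragment.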